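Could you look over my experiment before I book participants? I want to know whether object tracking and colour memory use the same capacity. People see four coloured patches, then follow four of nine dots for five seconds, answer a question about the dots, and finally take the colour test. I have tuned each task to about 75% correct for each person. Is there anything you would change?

Yes, I would change the sequence. Your colours must survive an entire tracking episode, which participants may prioritise. Memory can then take all the damage, making tracking look independent despite your tuning and its being answered first. The dot response may also disturb the colours.

Put up the patches and target markers at the same moment. When movement ends, show the dot probe and colour test simultaneously. Only then tell participants which one to answer, picking at random. Compare each accuracy against blocks with identical displays where only that task matters.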